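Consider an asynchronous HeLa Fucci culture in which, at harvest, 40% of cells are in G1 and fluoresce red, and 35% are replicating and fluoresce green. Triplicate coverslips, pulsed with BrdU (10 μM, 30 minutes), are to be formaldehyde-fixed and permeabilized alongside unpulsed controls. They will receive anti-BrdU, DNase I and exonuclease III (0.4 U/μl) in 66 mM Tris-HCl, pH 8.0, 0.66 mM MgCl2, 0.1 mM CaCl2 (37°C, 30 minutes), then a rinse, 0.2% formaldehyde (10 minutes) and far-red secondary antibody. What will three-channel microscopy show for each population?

BrdU is incorporated only where DNA is being made during the pulse, and the antibody can reach it only once the duplex is opened. Here DNase I nicks the DNA, and exonuclease III widens the nicks into single-stranded gaps. The light second fixation then holds the bound antibody in place.

Could these steps erase the Fucci colours? They would have to unfold the reporters or release them from the nucleus. Strong acid, the traditional way of exposing BrdU, does destroy much of their fluorescence, but nucleases cut DNA, and the reporters are already crosslinked among the nuclear proteins. Half an hour at pH 8 and 37°C is gentle, and 0.2% formaldehyde adds little to the fixation they have already had. Both colours should remain clear.

**The 40% in G1 will therefore have red nuclei with no far-red signal above background. The replicating 35% will have green nuclei that are also far-red positive**, with fine, scattered foci earlier in S phase and peripheral or larger clustered foci later.

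The remaining 25% should mostly be green, BrdU-negative G2/M cells, nearly colourless cells that have just divided, and yellow cells around the G1/S transition, which will be BrdU-positive if replication has begun. A few cells that finished S phase during the pulse will also carry label. Unpulsed coverslips will show the same red and green proportions, with only background in the far-red channel.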